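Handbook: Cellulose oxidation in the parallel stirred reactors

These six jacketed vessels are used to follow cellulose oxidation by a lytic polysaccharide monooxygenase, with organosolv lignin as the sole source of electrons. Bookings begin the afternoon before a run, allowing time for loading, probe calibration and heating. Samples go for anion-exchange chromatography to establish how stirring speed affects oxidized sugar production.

1. Use the afternoon to calibrate and weigh, leaving the lignin dry. Do not preheat loaded vessels overnight, because a day of warm contact between lignin and cellulose without enzyme can reduce the eventual yield, even with all liquid retained.
2. **Charge each vessel with buffer, cellulose, lignin and enzyme in one session.** This matters most. Begin with 10 mg/mL lignin, 2% w/v phosphoric acid swollen cellulose and 25 mg enzyme per gram of cellulose, for 24 hours at pH 5 and 50 °C.
3. Keep the gap from wetting to dosing brief and identical, so that delays cannot masquerade as stirring effects. If the enzyme is late, postpone loading.
4. Never rinse or decant the lignin. Dissolved phenolics seem to relay its electrons, and the solid does not readily replace them.
5. Run enzyme-free and donor-free blanks to establish the background.
6. Validate any unavoidable wait, since support for this rule is limited and varies between labs. Give replicate held and fresh charges equal time with enzyme, and require a held-to-fresh ratio of blank-corrected oxidized peak areas of about one or more.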